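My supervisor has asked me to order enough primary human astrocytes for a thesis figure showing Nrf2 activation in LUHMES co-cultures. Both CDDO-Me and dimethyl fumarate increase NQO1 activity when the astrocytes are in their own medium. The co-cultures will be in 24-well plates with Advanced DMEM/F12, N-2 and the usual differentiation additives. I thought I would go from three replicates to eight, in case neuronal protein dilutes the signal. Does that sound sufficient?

Hold the large order, because eight replicates will probably show both drugs sitting at vehicle level. Advanced DMEM/F12-based medium can switch on astrocytic Nrf2 so fully that inhibiting Keap1 adds nothing.

First, put astrocytes alone into their own medium, your co-culture medium and Neurobasal/B-27, using the figure's density and schedule. Treat with vehicle or 10 nM CDDO-Me for about 30 hours and measure NQO1 within its linear range.

Compute two ratios per medium: vehicle over maintenance vehicle, and drug over matched vehicle. If the first is high and the second is about 1, suspect saturation. Check that Nrf2 siRNA, but not non-targeting siRNA, removes the rise.

Replace the base before touching the additives, since the rise happens without cAMP, GDNF or neurons. You want an unchanged baseline and a preserved drug response. Neurobasal/B-27 is your best lead, but its limited support comes from astrocytes alone with 20 mM added KCl. Confirm differentiation and induction in a small co-culture, then order cells according to that effect and its variance.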